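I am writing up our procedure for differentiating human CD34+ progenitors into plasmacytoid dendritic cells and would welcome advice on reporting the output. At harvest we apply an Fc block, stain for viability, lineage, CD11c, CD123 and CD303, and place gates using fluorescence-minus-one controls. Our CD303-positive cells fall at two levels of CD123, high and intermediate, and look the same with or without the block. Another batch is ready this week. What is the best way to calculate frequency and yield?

Adding the two populations together could overstate your output severalfold. The intermediate cells may be largely CD303-negative and merely holding the antibody, probably on CD64. In that case, your count is too large by a factor of (high + intermediate)/high.

Seeing no change with your block is not reassuring, since an ineffective block gives exactly that result. Fluorescence-minus-one controls also miss the problem because they leave out the antibody responsible. What usually matters most is supplying human IgG and a commercial Fc blocker together, so build this week's harvest around that.

First, set up matched samples with no block, your current reagent, purified human IgG, a blocker such as TruStain FcX, and the IgG and FcX mixed. If your CD303 dye is a cyanine tandem, include IgG mixed with a monocyte blocker to address dye binding.

Second, bring each sample to 50 µL, including 2.5 µL of each assigned blocker. IgG stocks differ, so titrate from there. Incubate at room temperature for 15 minutes and stain with the blockers still present.

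Third, select live cells lacking lineage markers and CD11c, and examine each CD123 level on its own for CD303 intensity and percent positive. Keep the treatment that best strips signal from intermediate cells while leaving high cells well stained.

Fourth, if intermediate staining falls to background, describe those cells as CD123-intermediate CD303-negative. If it holds, sort the subsets and measure CLEC4C, the CD303 transcript, before believing it. Mark intermediate staining in older batches that you cannot restain as unverified and possibly nonspecific.

Finally, report frequency as CD123-high cells retaining CD303 divided by live cells, and multiply by the viable harvest for yield.

The supporting evidence is confined to one cord blood protocol, and CD64's involvement is unproven, so repeat the comparison whenever your culture or conjugate changes. Do not carry these gates over unchecked to blood or to stimulated cells, since activation can lower CD123.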